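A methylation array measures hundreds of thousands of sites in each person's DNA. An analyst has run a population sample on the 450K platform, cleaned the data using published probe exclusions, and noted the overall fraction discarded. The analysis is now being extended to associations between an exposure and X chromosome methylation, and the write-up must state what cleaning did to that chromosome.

Variants near a probe's end can alter its signal. Exclusion lists are built by overlapping probes with a variant catalogue, so they inherit any gaps in the data used.

The overall exclusion rate is Σk(c)/Σn(c), where chromosome c has n(c) probes and k(c) flagged. Autosomes dominate both sums, so this ratio cannot reveal k(X). Indeed, Chen's 2013 polymorphic list has k(X) = k(Y) = 0, unlike its cross-reactive partner.

It follows that you must obtain k(c) directly by matching every list to the manifest. Select a modern annotation with X represented, expecting k(X) near 150–180 for minor allele frequencies above 1%.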